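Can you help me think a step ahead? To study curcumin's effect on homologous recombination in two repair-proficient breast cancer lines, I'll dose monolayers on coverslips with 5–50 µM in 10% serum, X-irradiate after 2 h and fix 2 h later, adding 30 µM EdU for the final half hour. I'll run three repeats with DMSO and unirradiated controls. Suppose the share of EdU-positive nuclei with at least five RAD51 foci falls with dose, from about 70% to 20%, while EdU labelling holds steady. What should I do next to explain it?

The telling detail is that you score only EdU-positive nuclei and that labelling holds steady. RAD51 foci form mainly in S and G2, so a drug can reduce them just by shifting the cell cycle. Your design largely excludes that, and a fall from 70% to 20% within four hours of dosing points to impaired RAD51 assembly in replicating cells.

Monolayers do see different drug exposure from tumour tissue, but that affects how far the finding extends to tumours. Your DMSO controls grow on the same coverslips, so the format can't account for the dose response, and spheroids wouldn't identify its cause.

Next, find the step that fails, using the same timing, both lines and the lowest clearly effective dose. Stain for γH2AX to check that damage signalling is intact, and for RPA foci after pre-extraction to assess end resection, again in EdU-positive cells. Alongside these, blot for RAD51, BRCA1, BRCA2 and CtIP.

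If γH2AX falls, examine ATM and ATR signalling. If it is normal but RPA foci fall, look at resection, including BRCA1 and CtIP recruitment. If RPA foci persist and RAD51 protein is depleted, test for degradation with a cycloheximide chase. If both RPA foci and RAD51 protein are preserved, the likely defect is loading through PALB2 and BRCA2.

Once you have located the block, use a DR-GFP reporter at a tolerated dose to confirm that recombination itself falls.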